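When is it too soon to give up on a reagent? Morpholinos, which redirect RNA splicing, act within days in flat cultures but can take weeks in mature retinal organoids, possibly owing to slow uptake and RNA turnover. An early harvest rejects good ones.

Tumor vaccine screens can lose candidates too. Mouse T cells that recognize a self-antigen may keep multiplying for weeks after those against the carrier virus have peaked, and splitting the dose among candidates can delay detection further. Each test confuses "not yet" with "never".

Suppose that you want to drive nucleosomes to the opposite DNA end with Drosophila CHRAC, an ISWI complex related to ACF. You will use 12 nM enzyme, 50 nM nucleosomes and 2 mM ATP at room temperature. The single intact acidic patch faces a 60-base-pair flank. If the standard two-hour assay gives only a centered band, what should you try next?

A routine cutoff is being applied to a handicapped substrate, and sluggish progress could read as failure. Two hours is your early harvest, and scarce enzyme your divided dose. With limiting ACF, the centered intermediate can pass for the product because onward travel takes overnight to days, probably through slow equilibration. CHRAC may behave similarly, so check before abandoning it. Extra morpholino soon poisons tissue, but here raising the concentration is a useful test.

1. Repeat, adding samples at 4, 17, 48 and 90 hours, with equally long wild-type and no-ATP controls.
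2. In parallel, run 125 nM CHRAC, sampling from 15 seconds.
3. If movement stalls, give separate aliquots fresh ATP or enzyme.
4. Call a position final only when samples several-fold apart in time match each other and the excess-enzyme reaction.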